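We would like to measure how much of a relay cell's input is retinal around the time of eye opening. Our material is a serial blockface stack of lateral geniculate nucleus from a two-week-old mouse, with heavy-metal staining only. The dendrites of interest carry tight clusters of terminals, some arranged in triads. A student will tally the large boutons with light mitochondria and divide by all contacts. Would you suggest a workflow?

The triads catch my attention, because each includes an interneuron dendritic terminal, an F2 bouton. In unlabeled blockface stacks of adult mouse geniculate, these overlap retinal boutons in size and sometimes have pale mitochondria, so appearance cannot establish retinal origin. How far that holds in pups isn't established, and labs' results disagree, so begin with a check.

Choose boutons lying wholly inside the stack on those dendrites. Have your student calculate the retinal fraction from pallor alone, without a size limit. Someone else should then independently follow each pale or uncertain bouton through successive sections, reclassifying it as F2 if it both makes and receives synapses. Each synapse needs parallel membranes and presynaptic docked vesicles in at least two neighboring sections, which guards against adhesion junctions. Recalculate the fraction. Should the gap matter to your conclusion, the first thing to try is tracing the remaining candidates and removing those that arise from interneuron dendrites.

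For the full tally, exclude synapse recipients, leave cut-off boutons without visible input unresolved, and call the rest putatively retinal.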